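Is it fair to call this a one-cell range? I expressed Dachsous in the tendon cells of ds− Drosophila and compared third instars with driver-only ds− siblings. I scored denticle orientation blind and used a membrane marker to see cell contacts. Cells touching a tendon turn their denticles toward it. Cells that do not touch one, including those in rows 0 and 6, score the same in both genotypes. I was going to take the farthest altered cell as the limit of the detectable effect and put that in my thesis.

A hasty verdict that your range is inflated would be wrong, and would send you off to make crosses that cannot shorten it.

Inflation becomes a danger when cells beyond the immediate neighbours differ from the mutant baseline. Such shifts can appear even without Fat, the binding partner of Dachsous, so they need not reflect signalling. Anyone claiming them as propagation must express the same construct in ft− larvae, compare those with driver-only ft− larvae, and count only the excess over that difference.

Your non-touching cells match their baseline, however. There is no distant shift that you could mistake for relay, so go ahead with your comparison. For each larva and distance, calculate (anterior − posterior)/(all denticles, including sideways ones), and report the difference between genotypes with a confidence interval across larvae.

You can then write that repolarisation was detected only in cells contacting the source. Show the interval for the cells two away as well, because its width tells readers how large a relay effect you could have missed.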